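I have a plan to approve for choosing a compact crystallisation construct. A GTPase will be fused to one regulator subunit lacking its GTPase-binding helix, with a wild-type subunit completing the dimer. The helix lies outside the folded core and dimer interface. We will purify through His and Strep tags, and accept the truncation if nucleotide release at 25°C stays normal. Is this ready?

Misfolding is the usual fear, but the cut spares the core. However, we select for composition once and measure later, and unsecured parts can drift into new combinations meanwhile. Even in frozen plasma, apolipoprotein F gradually abandons its lipoprotein carrier.

Our wanderer would be the untethered subunit. It can form wild-type dimers, which probably prop up release, so we could commit months of crystallisation to a defective mixture.

Losing a GTPase contact can split this complex with its dimer interface untouched, so normal release clears the truncation only if the assembly survives. Before approving, I'll add cold gel filtration, prompt assays, and size exclusion with multiangle light scattering of each construct at 25°C in assay buffer. I want one species of the predicted mass, with no free dimer or double-sized material.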